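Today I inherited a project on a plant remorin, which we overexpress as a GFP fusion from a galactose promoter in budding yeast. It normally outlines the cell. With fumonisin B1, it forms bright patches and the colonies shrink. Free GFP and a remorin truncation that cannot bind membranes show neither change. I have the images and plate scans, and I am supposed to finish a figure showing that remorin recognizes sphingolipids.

Both controls stay off the membrane, so they put little demand on its trafficking. When yeast cannot make sphingolipids normally, even inert GFP anchored to the plasma membrane can become punctate in most cells and impair growth. That could account for this whole result. I need a harmless protein going where remorin goes.

First, I will fuse the last nine residues of Ras2 to GFP's extreme C terminus, leaving nothing after them that would prevent lipidation. I will make a Ste18 version too if I can, since delivery routes may differ.

Second, I will assemble remorin, anchored GFP, free GFP and the truncation in the same vector with the same promoter.

Third, I will verify that anchored GFP outlines untreated wild-type cells, leaves their growth intact and accumulates to roughly remorin's level. A scarce control could look unaffected simply because it imposes less load.

Fourth, every construct will get vehicle and every drug dose. I will begin below 5 µM fumonisin B1, which can already have strong effects on galactose, and keep doses at which free GFP cells grow well.

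Fifth, I will score the fraction of cells with puncta after about six hours of induction, and growth after about three days. These stay separate because cells full of puncta may grow almost normally. For each construct, I will divide growth with drug by growth with vehicle, then compare remorin's ratio with anchored GFP's.

If they respond alike, the figure will describe a general problem handling membrane-targeted proteins. If remorin responds more strongly, only that extra effect is a candidate for specificity. Their attachments differ, so a match would not prove an identical mechanism. The basis for this concern is imaging and qualitative growth assays, so I need to measure its size here. Until then, my legend will say that any abundant membrane-targeted protein might behave this way.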